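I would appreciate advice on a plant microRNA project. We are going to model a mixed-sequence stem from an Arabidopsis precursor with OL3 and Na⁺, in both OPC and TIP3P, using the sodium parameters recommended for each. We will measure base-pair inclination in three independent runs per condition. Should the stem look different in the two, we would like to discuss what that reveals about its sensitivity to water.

Begin with your planned runs and compare the gap with the replicate spread. If it lies within that spread, there is nothing to explain.

A larger gap could come from either water or sodium parameters, because you are changing both. In alternating CG RNA with K⁺, ion parameters cause much of the inclination difference between SPC/E and TIP3P. Your stem, cation and water pair are different, so you need to measure which matters.

To do so, run OPC with the TIP3P sodium and TIP3P with the OPC sodium. All four conditions must share box size and ion numbers. Allow about 1 μs per run, and exclude two base pairs at either end when averaging.

With O for OPC, T for TIP3P and I(water, ions) for mean inclination, calculate the average ion effect as [I(O,O) − I(O,T) + I(T,O) − I(T,T)]/2. What remains of I(O,O) − I(T,T) is the average water effect.

Discuss water sensitivity if inclination stays with the water, and sodium sensitivity if it tracks the ion set. For an intermediate result, or swaps that conflict beyond noise, discuss both.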